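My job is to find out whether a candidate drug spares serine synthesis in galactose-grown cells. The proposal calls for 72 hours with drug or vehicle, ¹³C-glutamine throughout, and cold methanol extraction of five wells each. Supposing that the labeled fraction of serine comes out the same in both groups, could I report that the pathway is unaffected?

I'd be arguing from an absence of difference, using a label picked because it leaves the medium unchanged. Such an argument needs plenty of label entering the pathway. Otherwise open and closed routes both give nearly nothing.

Glutamine carbon hardly reaches 3-phosphoglycerate in these cultures, even after three days. Matching serine values could be two readings of background, and I might clear a drug that inhibits the pathway.

I don't have to trace with what the cells grow on. A block that has had days to settle in can still show during a short glucose pulse. So I'll treat in unlabeled galactose, add concentrated [U-¹³C₆]glucose directly to the wells, and quench at 10 and 30 minutes. If 3-phosphoglycerate is strongly and equally labeled, and phosphoserine and serine also match, I can report that treated cells route newly supplied glucose into serine normally.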